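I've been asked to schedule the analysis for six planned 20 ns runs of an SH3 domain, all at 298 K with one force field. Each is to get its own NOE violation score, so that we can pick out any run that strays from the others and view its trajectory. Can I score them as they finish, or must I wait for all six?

These are repeats within one system, scored separately. Their spread says nothing about what they share, which becomes dangerous when it is used as the uncertainty of a wider claim. If I were ranking force fields, it would omit the variation between proteins, and separate scoring could overstate violations too. I'd need pooled ensembles, checked assignments and a mixed-effects analysis of many proteins on several metrics.

But our scores are for finding a wandering run. Variation between runs is exactly what I'm after, and revealing instability is the proper use of per-run scores. Pooling could let five well-behaved trajectories mask the sixth.

I'll score each as it finishes, using the same bounds, averaging exponent and analysis window. Then I'll line up the six values and open any trajectory that stands apart.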